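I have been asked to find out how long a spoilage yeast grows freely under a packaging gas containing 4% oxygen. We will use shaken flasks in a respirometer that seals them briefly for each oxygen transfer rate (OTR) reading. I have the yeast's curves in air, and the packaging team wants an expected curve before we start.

My first instinct is to cut the air curve off at a lower ceiling. But the same uptake now removes about five times the share of headspace oxygen. That oxygen will dip during sealing and drift down as respiration climbs, weakening the driving force. I should therefore draw a bend lasting hours, and end free growth where ln(OTR) against time stops being straight. Waiting for the plateau would overstate it. Depletion is only a likely contributor, and yeast may behave differently, so I will compare the bend with the raw oxygen readings.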